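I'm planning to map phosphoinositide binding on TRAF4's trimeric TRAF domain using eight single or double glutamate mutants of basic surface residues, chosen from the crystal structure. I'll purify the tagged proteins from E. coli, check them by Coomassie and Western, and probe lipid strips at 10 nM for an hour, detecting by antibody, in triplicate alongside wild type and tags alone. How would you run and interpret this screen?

Let's follow one mutant. It folds in E. coli with its new glutamate facing water, goes through purification, and then spends an hour dilute in blocking buffer. At the membrane, its three subunits can grip several headgroups together, helping it survive the washes.

Could it arrive misfolded or as a monomer? Coomassie and Western wouldn't tell us, and either defect could erase a spot. However, one or two exposed substitutions usually cost little stability, and we have the structure to steer us away from salt bridges and subunit interfaces. Damage is a possibility for an occasional mutant, but is unlikely to drive the screen.

We should also ask whether it simply feels less attraction to acidic lipids, since each substitution shifts the trimer's charge by six. If that dominated, mutants with equal charge changes would weaken similarly wherever they sat, so our panel tests this itself.

So we run it as planned, using fresh dilutions, fatty-acid-free BSA and matched, unsaturated exposures. We expect several mutants to resemble wild type, and read losses that cluster on the structure as the likely binding site. We then confirm those few hits with gel filtration, a thermal melt and liposome binding, since strips only rank binding roughly.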